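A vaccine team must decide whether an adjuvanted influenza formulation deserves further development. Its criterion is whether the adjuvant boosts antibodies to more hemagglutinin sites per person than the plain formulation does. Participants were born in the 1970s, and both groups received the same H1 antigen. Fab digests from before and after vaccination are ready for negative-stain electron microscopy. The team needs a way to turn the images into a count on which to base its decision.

Count boosted sites across the vaccine H1 and older H1s from the participants' past, mapping both bleeds on each. This rule follows from how a Fab reaches the image.

A memory B cell engages antigen through many receptors, so weak binding can activate it. Its antibody, once digested, must hold on with one arm. After free Fab is removed, and without rebinding, the number of complexes N obeys dN/dt = −k_off × N, where k_off is the dissociation rate. The fraction surviving at time t is therefore exp(−k_off × t).

At 30 minutes, this gives 84% for 0.0001 per second, 17% for 0.001, and essentially zero for 0.01. Neither Fab dose nor incubation time enters the expression. Changing the antigen does change k_off, and recalled Fabs may hold an older strain much longer. If the adjuvant favors such recall, a count on vaccine H1 alone could wrongly reject it.

1. Express trimers of the vaccine strain and strains from about 1983 and 1999.
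2. For each bleed and antigen separately, incubate about 500 µg of digest with 10 µg of trimer for 16–20 hours at room temperature.
3. Purify by size exclusion and stain promptly at about 20 µg/mL, holding t constant.
4. Collect 100,000–400,000 particles, estimate occupancy from side views, and resolve adjacent sites by three-dimensional classification.
5. Identify sites that appeared or increased over baseline on the same antigen. Take their union for each person, counting each site once, and compare the groups.
6. Check sites unique to older strains by competition on paired sera and, where possible, by a matching monoclonal Fab's kinetics on both antigens.

The resulting counts are lower bounds. Direct evidence for missed sites is sparse, and loss during purification remains an untested explanation. If imaging time is tight, pilot several participants from each group, then apply the antigens that add sites to everyone.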